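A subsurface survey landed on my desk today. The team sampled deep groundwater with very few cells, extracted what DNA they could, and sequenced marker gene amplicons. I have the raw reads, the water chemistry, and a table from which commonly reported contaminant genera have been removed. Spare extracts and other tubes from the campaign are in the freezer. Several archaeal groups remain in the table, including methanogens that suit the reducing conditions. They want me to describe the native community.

I am tempted to describe whatever remains, but what did that filter actually test? Its list came largely from surveys of bacteria. Archaea, methanogens included, also turn up in extraction blanks, and they would pass straight through while looking at home in reducing water. Removing a fraction f of reads also multiplies their share by 1/(1 − f).

So my first need is controls that can see archaea. I will search the freezer for field, drilling water, and extraction blanks, add no-template reactions, and sequence them all with every sample primer set, bands or no bands.

Then I will compare unfiltered counts and prevalence, variant by variant. Where samples and blanks overlap, I must check whether a rich sample leaked into the blank. SourceTracker and fresh extractions will give me a second opinion.

Recurring variants missing from those controls become probable residents, while those similarly represented in controls become possible contaminants. If nobody saved blanks, leftover reagents from the same lots will help only partly. The methanogens may well be real, but I would have to call their origin unresolved.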